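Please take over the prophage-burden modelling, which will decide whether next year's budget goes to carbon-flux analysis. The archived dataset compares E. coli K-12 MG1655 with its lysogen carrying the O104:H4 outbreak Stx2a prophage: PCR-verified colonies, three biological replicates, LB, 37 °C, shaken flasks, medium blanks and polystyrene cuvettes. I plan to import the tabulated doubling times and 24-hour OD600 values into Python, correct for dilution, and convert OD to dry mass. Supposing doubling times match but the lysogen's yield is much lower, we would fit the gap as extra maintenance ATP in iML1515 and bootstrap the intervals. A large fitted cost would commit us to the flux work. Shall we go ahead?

The measurement itself raises only modest worries for me. Blanks and dilution should handle medium colour and the nonlinearity of dense cultures, and PCR supports the starting strain's identity. What matters more is what happens to a lysogen between early exponential growth and the reading at 24 hours.

For the first few hours, it consumes the easiest nutrients in LB. As these run out, it must switch repeatedly to poorer substrates and recover excreted acetate, before spending many hours starving in increasingly alkaline medium. If the prophage disturbs those switches, the cell could grow normally at first and then stop with food left over. That lowers yield without any extra ATP being spent.

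The cell also carries an inducible lysis programme. Stx2 prophages can induce readily, and an SOS response in part of the population later in the culture could destroy biomass already made. Changes in cell size could further alter the OD per unit of dry mass. Neither an early doubling time nor one endpoint would distinguish these events.

Would maintenance explain the pattern anyway? At fixed uptake, an ATP drain large enough to cut yield sharply should also slow growth in iML1515. Faster uptake could compensate, but uptake was not measured, and LB provides no defined substrate budget. The fit would turn uneaten nutrients or lysed cells into an ATP cost, and bootstrapping could make that number look precise.

I would not let this fit commit the budget. My one change is to first follow both strains through the full 24 hours, under the appropriate containment, measuring OD, viable counts and substrate depletion. A falling OD would suggest lysis, while an early plateau with leftover nutrients would suggest impaired substrate use. Less biomass per substrate consumed, without cell loss, would support an energetic cost. I am confident the archived numbers risk misleading you, but unsure which mechanism is responsible.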